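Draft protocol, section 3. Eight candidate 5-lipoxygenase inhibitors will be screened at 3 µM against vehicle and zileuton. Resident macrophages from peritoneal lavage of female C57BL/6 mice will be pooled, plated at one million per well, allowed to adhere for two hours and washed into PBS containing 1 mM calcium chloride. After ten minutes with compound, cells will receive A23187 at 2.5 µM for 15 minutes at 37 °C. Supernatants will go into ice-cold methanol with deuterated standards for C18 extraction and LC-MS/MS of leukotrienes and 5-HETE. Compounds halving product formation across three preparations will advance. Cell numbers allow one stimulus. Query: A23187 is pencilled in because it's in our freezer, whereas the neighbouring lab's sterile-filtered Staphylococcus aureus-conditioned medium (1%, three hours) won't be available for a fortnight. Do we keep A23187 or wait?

What matters is whether ionophore could make you advance or discard the wrong compounds. Your macrophages will meet A23187 in buffer containing 1 mM calcium, so calcium will flood in, cytosolic phospholipase A2 will release arachidonate, and 5-lipoxygenase will move to the nuclear membrane and work with FLAP. Resident peritoneal cells do this well without priming, and fifteen minutes is ample for product to form.

Could the stimulus be too strong? It bypasses receptors, and the potency of some inhibitors does shift with substrate supply and the route of activation. But you are asking which compounds inhibit the pathway in an intact cell, and bypassing receptors removes some upstream ways of producing a misleading hit. Nothing you've described suggests these candidates need a bacterial stimulus to work, and zileuton will show whether inhibition is detectable. A hit could still act on FLAP or substrate release, but that is equally true with conditioned medium.

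Could the cells be damaged, or the compounds fail to reach them? Prolonged ionophore exposure is toxic, but yours is brief and shared by the vehicle wells. The buffer has no serum to bind drug or ionophore, and ten minutes is a normal preincubation for permeable small molecules. Using females doesn't confound anything either, since every treatment draws on the same pool. These cells send much of their output into LTC4, which your leukotriene measurement should cover, and LC-MS/MS with deuterated standards can distinguish it from the other products.

Waiting would give you a stimulus closer to infection, but the cells would spend three hours in simple buffer with a variable mixture of toxins and other bacterial products. That allows more time for compound loss, toxicity and indirect effects. It would suit a later question about activity during bacterial challenge, but offers no clear advantage for sorting eight candidates.

Keep A23187 and run the protocol as drafted. I'm confident it is the right stimulus for this screen.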